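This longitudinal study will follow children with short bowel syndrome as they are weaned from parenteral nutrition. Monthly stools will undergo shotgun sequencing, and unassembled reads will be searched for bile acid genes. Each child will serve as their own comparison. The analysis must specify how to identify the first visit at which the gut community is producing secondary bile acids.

Onset will not be defined by baiCD, by any single hit to the operon, or by a majority of its genes. In this population, baiA, baiB, baiCD, baiF and baiH are found even in stools with negligible secondary bile acids, so those definitions would date onset too early or assign it to children who never produce.

Reads will be searched at 80% identity against a panel spanning Clostridium scindens, Eubacterium sp. c-25, Dorea sp. AM58-8 and uncultured Oscillospiraceae (CAG:103, UBA11811). A narrower panel could overlook colonization by a divergent carrier. The cutoff will not be lowered to compensate, as that can capture baiE-like genes outside complete operons.

Bile acids will be quantified at selected early and late visits, covering producers and non-producers, and compared with each gene individually. The first candidate marker will be baiE. Detection of baiG or baiI will be recorded as corroboration, and neither will be required.

Once agreement with the chemistry is confirmed, onset will be assigned to each child's first baiE-positive visit.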